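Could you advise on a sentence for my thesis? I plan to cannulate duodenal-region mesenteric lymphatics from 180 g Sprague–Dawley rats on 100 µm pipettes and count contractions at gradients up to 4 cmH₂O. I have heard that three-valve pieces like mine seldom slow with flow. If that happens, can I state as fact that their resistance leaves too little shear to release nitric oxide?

The usual approach is to contrast long and short segments and credit shear, but animal batch or preparation could explain part of the difference. Write that three- or four-valve segments rarely respond under these conditions, and that insufficient shear is the likely reason. Most respond with 1 mM luminal L-arginine, but that comparison is not like-for-like either, and the supplement often defeats L-NAME blockade. Keep "likely" in your sentence, and build the chapter on unsupplemented two-valve segments, most of which respond, testing each before and after 100 µM L-NAME.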